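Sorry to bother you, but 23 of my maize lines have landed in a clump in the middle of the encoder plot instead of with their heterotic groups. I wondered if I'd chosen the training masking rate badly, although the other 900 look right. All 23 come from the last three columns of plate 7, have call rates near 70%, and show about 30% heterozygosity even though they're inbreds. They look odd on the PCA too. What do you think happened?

This looks like a sample or genotyping problem on plate 7, and your masking rate is very unlikely to be responsible. Inbreds should show only a few percent heterozygosity, and PCA flags the same lines independently. Mixed or missing genotypes carry little group signal, so they land in the middle.

My best bet is weak or degraded DNA, perhaps from evaporation or a dispensing fault at that edge, since faint array signals often get miscalled as heterozygous. Cross-contamination between wells comes next, and you could have both.

To tell them apart, look at the raw intensities, or read depths if these were sequenced. Low signal suggests failed DNA or assay, whereas normal signal with heterozygous calls where neighbouring lines differ suggests mixing. Three columns hold 24 wells, so check the remaining one too. If it was a blank and has strong genotype calls, that points to contamination.

Either way, re-extract the 23 from fresh seedlings and regenotype them alongside two good lines as controls. Don't impute them, because the calls you do have are suspect. Send the facility the well positions, as they may rerun them free.

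Meanwhile, check the rest of plate 7, exclude lines with call rates below about 90% or heterozygosity above 5 to 10%, and retrain with your current settings.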